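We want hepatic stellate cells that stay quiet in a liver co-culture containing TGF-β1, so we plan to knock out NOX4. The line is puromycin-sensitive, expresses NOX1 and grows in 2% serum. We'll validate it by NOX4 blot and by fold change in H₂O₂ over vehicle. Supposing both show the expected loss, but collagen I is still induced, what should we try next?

You would have closed one supply line and then judged by an end product that doesn't reveal its source. Whenever a second line can deliver, the output survives and the first looks irrelevant. Cargo leaving the Golgi behaves this way: disable a sorting factor and it can still drain out through tubules, hiding the defect until those are blocked too.

Your second supplier could be NOX1. A fold change of one fits steadily high peroxide as well as steadily low, so you might abandon oxidases as a target without ever having lowered their output.

NOX4-knockout stellate cells can lose the TGF-β-induced rise yet make more basal H₂O₂, sustained by NOX1. Its expression stays flat while the shared subunit p22phox increases. Labs differ on this, so check your own cells.

Use Amplex Red to measure H₂O₂ per mg protein per hour in both genotypes, with and without 2 ng/mL TGF-β1 for 24 hours. Blot for p22phox, NOXO1 and NOXA1. If output is high and flat, silence NOX1 in the knockout and require both peroxide and collagen induction to fall. Use siRNA, since stable double knockouts may be unobtainable, and fit your co-culture within the knockdown period.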